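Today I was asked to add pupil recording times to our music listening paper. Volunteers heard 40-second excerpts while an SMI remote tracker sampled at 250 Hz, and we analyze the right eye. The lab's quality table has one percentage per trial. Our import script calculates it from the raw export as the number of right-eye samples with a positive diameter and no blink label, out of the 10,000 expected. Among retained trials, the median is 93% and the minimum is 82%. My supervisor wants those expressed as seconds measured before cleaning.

Can I simply multiply by 40? That depends on where the percentage comes from. It would be unsafe with the tracking ratio that BeGaze reports, which does not treat blink-labeled time as lost. SMI's blink detection apparently has no upper duration limit, so a long dropout can be called a blink and leave that ratio looking excellent.

Our table, however, comes from our own count of raw samples. Anything labeled as a blink is already left out, whether it lasted a fifth of a second or twenty seconds. The count uses the eye we analyze, and its denominator covers the whole excerpt. These percentages are already pupil coverage, so multiplication is right and there is nothing to recount.

The median is 0.93 × 40 = 37.2 seconds, and the minimum is 0.82 × 40 = 32.8 seconds. I will write, "Before cleaning, retained trials contained a median of 37.2 seconds of measured right pupil data, with a minimum of 32.8 seconds." I will put the script's definition of a valid sample beside that and send it off.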